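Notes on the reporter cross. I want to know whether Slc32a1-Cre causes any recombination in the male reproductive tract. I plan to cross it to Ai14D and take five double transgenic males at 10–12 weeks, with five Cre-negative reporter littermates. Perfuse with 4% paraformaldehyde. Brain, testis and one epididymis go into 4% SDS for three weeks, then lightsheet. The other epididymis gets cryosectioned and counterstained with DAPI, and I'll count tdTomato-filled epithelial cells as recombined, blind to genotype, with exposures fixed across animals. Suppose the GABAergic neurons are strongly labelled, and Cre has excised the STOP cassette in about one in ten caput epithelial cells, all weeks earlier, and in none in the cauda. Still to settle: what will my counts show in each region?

Let's put the two groups side by side. They share the reporter, fixation and exposure settings, so tissue autofluorescence and any faint Cre-independent leak should match. What doesn't cancel is that only the double transgenics contain bright sources of tdTomato, so we should ask whether that protein could make an unrecombined cell look positive.

One source is the neurons. Labelled fibres could run near the tubules, and traces of protein might travel in vesicles. But a recombined Ai14 cell continuously makes its own tdTomato from a strong CAG promoter. To mimic that, imported protein would have to survive dilution through the body, escape endosomes and fill the cytoplasm at a comparable concentration. That is very unlikely, and fibres are easy to distinguish from filled epithelial cells around DAPI-stained nuclei.

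The nearer source is the caput itself, which sheds material into the lumen. Cauda clear cells are actively endocytic and could collect some, in addition to their own autofluorescent granules. We would expect that to look punctate or apical, so it fails our criterion of a filled cell.

Could we instead lose real positives? Excision is permanent and happened weeks ago, giving ample time for protein to accumulate in this slowly renewing epithelium. Three weeks in SDS could dim the cleared samples, but our counts come from the other epididymis, which never meets SDS, and native tdTomato survives ordinary paraformaldehyde fixation and cryosectioning well.

We should therefore count about 10% tdTomato-filled epithelial cells in the caput and essentially none in the cauda, with essentially none in either region of the Cre-negative littermates. Caput labelling may be patchy, so we should sample across its segments. Those counts will faithfully report past recombination, although they won't tell us whether Cre is still expressed there.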